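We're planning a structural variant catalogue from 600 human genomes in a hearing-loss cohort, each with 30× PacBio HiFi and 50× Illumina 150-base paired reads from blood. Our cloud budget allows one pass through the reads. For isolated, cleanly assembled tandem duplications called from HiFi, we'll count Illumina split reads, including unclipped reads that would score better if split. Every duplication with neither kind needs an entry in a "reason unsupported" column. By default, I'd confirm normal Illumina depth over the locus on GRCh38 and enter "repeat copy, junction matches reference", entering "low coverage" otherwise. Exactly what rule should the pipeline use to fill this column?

I need to know what happens to a read from the duplication junction. If the breakpoints share homology approaching or exceeding the read length, that read fits GRCh38 continuously and gains nothing from splitting. The default label would then be right. Clean, isolated assemblies make false calls a minor concern, and rescoring unclipped reads recovers junctions that the aligner forced through with mismatches.

But a junction read need not reach the locus. A hybrid of two Alu elements may align best to a third copy elsewhere. A long insertion between the copies may leave reads unmapped, or clipped with no second alignment. A GC-rich junction may drop out of the library. Each gives zero support while reads from the rest of the duplication and the other allele keep depth healthy. Depth therefore cannot tell me that the junction matches the reference.

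The assembled allele can, without spending the read pass. Beforehand, I can tile 150-base read pairs across each junction and run them through the same aligner and split test, recording where they land and which junction sequences are absent from GRCh38. During the pass, I can count those diagnostic sequences in all reads, including unmapped ones.

For each unsupported call, I would then apply the first condition that holds. If all junction tiles align continuously at the locus with no gain from splitting, allowing for ordinary small variants, enter "repeat copy, junction matches reference". If no tiles count as support, or real diagnostic reads exist but escaped counting, enter "junction reads misplaced, clipped or unmapped". If the number of detectable tiles multiplied by the local per-haplotype read-start rate is below three, so that zero has at least a 5% chance, enter "low informative coverage". Otherwise enter "unexplained, junction reads expected".

The depth-only default risks recording a mechanism that the assembly contradicts, so I would use this sequence-based rule.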